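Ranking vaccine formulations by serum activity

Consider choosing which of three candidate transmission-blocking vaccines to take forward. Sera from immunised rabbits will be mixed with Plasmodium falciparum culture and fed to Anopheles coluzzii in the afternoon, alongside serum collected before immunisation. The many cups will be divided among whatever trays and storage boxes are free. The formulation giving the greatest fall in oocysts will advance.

Oocyst counts reflect the mosquitoes' housing as well as the serum. Compared with standard lighting, dark enclosure before, during and after feeding leaves more A. coluzzii infected with P. falciparum, and with more oocysts. Feeding together does not prevent this, and meal sizes show no detectable difference.

Boxed controls could thus flatter every vaccine on an open tray, while boxing one vaccine's cups could hide its activity. Such comparisons are confounded. Assign one container type and one lighting regime to all sera at all three stages, and rank only formulations tested that way.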